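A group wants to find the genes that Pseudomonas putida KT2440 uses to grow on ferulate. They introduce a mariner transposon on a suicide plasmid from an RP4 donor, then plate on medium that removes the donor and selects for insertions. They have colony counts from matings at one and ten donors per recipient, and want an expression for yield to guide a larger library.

A colony requires a recipient that both survives and gains an insertion. Let N be the viable recipients in a donor-free control, S the relative survival after mating, and f the edited fraction of survivors. Yield is then

Y = N × S × f.

Maximising f assumes that S is constant. However, ordinary suicide plasmids lack entry exclusion, so donors can engage one recipient repeatedly until it dies. Extra donors therefore lower Y whenever S falls by a larger factor than f rises.

To preserve S, the first transfer must discourage later ones. This is the job of the RP4 exclusion gene trbK. Because it acts in the recipient, put it inside the transposon, with a promoter and ribosome-binding site that work in P. putida.

Protection is not established for every host, so measure the terms. Mate vectors with and without trbK at 1:1, 10:1 and your planned ratio, in triplicate, fixing recipient input and time. Count total and edited recipients, including a donor-free control, and choose the largest Y. If S is already near one, expect little gain.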